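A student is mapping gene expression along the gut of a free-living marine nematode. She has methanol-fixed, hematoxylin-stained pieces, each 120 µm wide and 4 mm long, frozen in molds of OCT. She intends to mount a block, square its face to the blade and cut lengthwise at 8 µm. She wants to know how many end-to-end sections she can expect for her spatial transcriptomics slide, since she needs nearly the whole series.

**1. Can she count on 15 sections?**

She can only if the worm froze level, which squaring the block does not ensure. Full-length sections number about (d − L tan θ)/t, for diameter d, length L, tilt θ and thickness t. One degree leaves her six, and two degrees leave none.

**2. What should she do instead?**

She should re-embed the worm on a surface the blade has already cut. She freezes plain OCT on the chuck, sections it flat, locks the head angle and marks the chuck's rotation. She frees the cold piece from its old OCT, lays its whole length against the bed, adds chilled OCT and freezes it immediately. With the head retracted, she reseats the chuck at its mark, lets the temperature settle and collects from the first trace of tissue.

**3. What should she check beforehand?**

Evidence for better sections and unharmed RNA is limited, so she should rehearse on spares and compare RNA integrity with and without re-embedding, pooling two or three pieces per extraction.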